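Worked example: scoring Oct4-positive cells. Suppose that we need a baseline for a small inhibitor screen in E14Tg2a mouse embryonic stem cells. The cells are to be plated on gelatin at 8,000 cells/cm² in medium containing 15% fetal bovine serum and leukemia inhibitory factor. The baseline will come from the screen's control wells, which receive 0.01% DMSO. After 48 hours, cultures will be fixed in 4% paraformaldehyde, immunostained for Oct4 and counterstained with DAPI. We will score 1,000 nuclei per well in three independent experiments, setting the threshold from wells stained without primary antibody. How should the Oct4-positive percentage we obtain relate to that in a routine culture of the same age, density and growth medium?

I start by asking what separates these control wells from a routine culture. Age, density and medium are matched, which leaves the solvent as the only deliberate difference. DMSO can alter gene expression and differentiation in stem cells, so could it shift the baseline? Those effects are mainly a concern from several tenths of a percent up to 1–2%. Here I have 0.01%, about 1.4 mM, which is a tenth of the commonly tolerated vehicle level. To change my count, it would have to push an appreciable fraction of cells to lose Oct4 protein within 48 hours, despite serum and LIF supporting self-renewal. That is very unlikely, and subtle priming would leave the cells Oct4-positive anyway.

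Next I wonder whether the threshold treats both cultures equally. Omitting the primary antibody accounts for autofluorescence and secondary binding, but not nonspecific primary binding, so the cutoff may be generous and will include dim cells beginning to differentiate. For that to distort the comparison, background or the dim population would have to differ between cultures. With the same cells, density, fixation and imaging, I see no reason for either to do so.

I therefore expect essentially the same Oct4-positive percentage as in the routine culture, roughly 90% or more for healthy E14Tg2a cells, with a small negative fraction from spontaneous differentiation. The DMSO wells are a sound baseline for the screen.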